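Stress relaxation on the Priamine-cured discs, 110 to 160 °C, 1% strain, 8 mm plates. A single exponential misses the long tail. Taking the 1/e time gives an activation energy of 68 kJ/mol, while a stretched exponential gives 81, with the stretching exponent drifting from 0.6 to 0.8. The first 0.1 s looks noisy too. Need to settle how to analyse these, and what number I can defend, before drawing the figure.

I'd use the stretched exponential, but take the activation energy from the mean relaxation time, which is tau times gamma(1/beta) divided by beta. With beta drifting, neither 68 nor 81 kJ/mol describes the whole relaxation.

Check which tau gave 81. For a true stretched exponential, the fitted tau equals the 1/e time, so the gap points to normalisation, baseline or fit problems, unless 81 already uses the mean. If beta rises with temperature, switching to the mean adds about 8 kJ/mol over your range, explaining much of that gap.

Discard data before the strain settles, probably 0.1 to 1 s, and fit the unnormalised modulus with the initial modulus free. Check that moving the cutoff barely changes the result. Add a plateau only if long runs show one, and exclude runs that never fall below about 10 to 20%, since their means are mostly extrapolation. If residuals remain systematic, try two modes.

Repeat 110 °C after the hottest run to detect further cure, and try 0.5% strain to confirm linearity. Creep viscosity gives an independent check if the fits stay ambiguous.

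Plot the curves with fits beside the Arrhenius plot, and report beta at each temperature. Quote the refitted value as an apparent activation energy with its confidence interval, ideally from three discs, and give 68 as the 1/e comparison.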